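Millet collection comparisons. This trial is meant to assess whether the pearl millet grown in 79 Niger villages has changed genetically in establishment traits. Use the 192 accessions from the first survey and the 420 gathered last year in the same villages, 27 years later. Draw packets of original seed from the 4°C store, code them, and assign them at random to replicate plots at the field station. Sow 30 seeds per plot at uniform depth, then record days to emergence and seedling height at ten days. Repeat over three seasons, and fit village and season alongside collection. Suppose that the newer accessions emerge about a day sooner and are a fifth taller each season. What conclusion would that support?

I'll follow the seed from the village to the ruler. Each grain was provisioned by a mother plant in a particular year's rain and soil, so the collections may differ in reserves before genes come into it. Then one set spent about 28 years at 4°C and the other about one. Cold slows ageing, but membranes, proteins and DNA still accumulate damage. Dead seeds drop out of my measurements, perhaps selectively, while damaged survivors spend time on repair and emerge late.

Could that be enough? A ten-day seedling has only been above ground for roughly six or seven days, so losing one could cost about 15% of its height, before I add weaker growth. That is nearly the whole difference, and a day's delay is quite ordinary for aged seed, even when germination remains respectable. Three seasons simply reuse the same aged lots, and my model cannot separate storage time from collection.

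I would conclude only that the newer seed lots establish more vigorously, most likely because they are fresher. The result would not demonstrate genetic change. I'd first regenerate both collections together, with controlled pollination within accessions and plenty of parents, recording germination losses. Then I'd compare the equally aged progeny, checking seed mass. A difference that persisted would support genetic change.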